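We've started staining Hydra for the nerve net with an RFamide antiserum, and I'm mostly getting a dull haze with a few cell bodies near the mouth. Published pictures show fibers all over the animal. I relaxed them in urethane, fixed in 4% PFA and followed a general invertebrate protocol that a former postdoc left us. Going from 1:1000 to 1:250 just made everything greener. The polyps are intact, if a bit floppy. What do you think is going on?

My best bet is the permeabilization step. RFamide neurons are densest around the mouth, so you're probably seeing only the brightest part of a real pattern, and extra antiserum simply adds background. Check the protocol's detergent, since too little limits antibody access. If it includes Proteinase K, try leaving that out, because even brief digestion can destroy some neural epitopes and could explain the floppiness. I'd permeabilize in 0.5% Triton X-100 in PBS for 30 minutes, keep 0.1% in later steps, and return to 1:1000 for one or two nights at 4°C with gentle rocking.

Next is background hiding the thin fibers. Block for an hour in 1% BSA with 5 to 10% serum from the secondary's host, spin down both antibodies, and wash at least four times for 20 minutes after each. Starve the animals for two days and try a far-red secondary, since Hydra autofluoresces in green.

Third is fixation, because small peptides can wash out if poorly crosslinked. Floppiness fits this too, though it doesn't prove it. Limit 2% urethane to one or two minutes, then fix immediately in fresh 4% PFA overnight at 4°C.

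Before restaining, put an existing slide on a confocal at 40x and take 1 micron steps through the ectoderm, since widefield haze alone can bury fibers. Look at the hypostome, tentacles and peduncle, just above the foot. The mid body normally has far fewer RFamide neurons, so check that your published comparisons weren't using a pan-neuronal marker. Support the coverslip with spacers to avoid crushing the polyps.

Then compare old and fresh fixation, each with your current detergent step and 0.5% Triton, using about five polyps per condition and a no-primary control. Haze in that control points to autofluorescence or the secondary. If it's clean, the haze comes from the antiserum, so try 1:2000. If you've been using protease, run polyps with and without it, since sensitivity varies by target. A crisp net in the peduncle is your best sign of success.

If nothing improves, stain a few undigested polyps with anti-tyrosinated tubulin. Visible neurites would show that access and imaging are adequate, making it time for a fresh RFamide aliquot or one that works in another Hydra lab.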